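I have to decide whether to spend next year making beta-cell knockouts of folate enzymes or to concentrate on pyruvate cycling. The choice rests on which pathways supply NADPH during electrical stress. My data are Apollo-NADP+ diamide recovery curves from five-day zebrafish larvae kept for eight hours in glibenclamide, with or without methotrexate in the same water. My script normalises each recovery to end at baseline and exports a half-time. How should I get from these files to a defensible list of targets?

Before ranking anything, collect a group that gets eight hours of glibenclamide with methotrexate present for just the last hour. Your existing files cannot rule folate genes out. Long methotrexate exposure can also inhibit NAD kinase, and may prevent the stress-induced growth of the NADP+ pool. With no surplus NADP+ to reduce, a blocked folate cycle can leave no visible deficit. Cutting the whole treatment to an hour would risk losing the adaptation too.

1. Stress larvae with 20 µM glibenclamide, and at hour seven add 50 µM methotrexate, 200 µM UK5099 or vehicle. Run eight-hour methotrexate and unstressed controls, with and without methotrexate, alongside them. Plan on 10 to 15 fish per group, pilot the effect size, and stagger dosing so everyone is imaged on schedule.
2. Image a five-minute baseline, five minutes of 10 mM diamide and a ten-minute washout. In your mount, the drop should level off and unstressed fish should recover in roughly five minutes.
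3. Remove the normalisation from your script, because it disguises incomplete recovery. Fit each phase separately. Export anisotropy at 20 minutes minus anisotropy at 5 minutes, plus the time each fish takes to complete half of its own recovery.
4. Verify that diamide drops are similar in depth and speed, inspect raw baselines, and confirm that an unresponsive sensor variant stays flat.
5. Judge each pathway by the appropriate readout. A longer half-time with UK5099 supports pyruvate cycling as a major source. A lower plateau with late methotrexate, confined to stressed fish, supports folate cycling even when half-time is unchanged. Loss of that deficit under continuous treatment is expected.

If the plateau deficit appears, keep folate enzymes on your list. Since this is drug evidence, seek agreement from LY345899, which has support in cultured beta cells, before investing the year. Measure NADP pools before adding NAD kinase as a target, because its role is only inferred.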